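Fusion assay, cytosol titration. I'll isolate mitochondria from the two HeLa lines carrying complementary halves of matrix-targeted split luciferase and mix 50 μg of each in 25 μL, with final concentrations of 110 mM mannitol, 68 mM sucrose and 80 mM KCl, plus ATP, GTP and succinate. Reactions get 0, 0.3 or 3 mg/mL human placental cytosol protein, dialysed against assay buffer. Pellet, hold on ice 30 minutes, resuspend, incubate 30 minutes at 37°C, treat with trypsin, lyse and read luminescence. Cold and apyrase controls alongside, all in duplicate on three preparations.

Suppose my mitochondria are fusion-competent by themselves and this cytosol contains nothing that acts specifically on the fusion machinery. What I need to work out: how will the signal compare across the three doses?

Let's work out what the cytosol adds when it has no specific activity. Could its protein shrink the mitochondria osmotically? Taking a rough average mass of 50 kDa, 3 mg/mL is about 0.06 mM. Our mannitol, sucrose and KCl supply about 340 mOsm, so we have added around 0.02%, where we would need at least several percent to matter. Dialysis has already equalised the small solutes. Crowding is also negligible, since it generally takes tens of mg/mL, and pelleting brings the mitochondria into contact at every dose.

Next we can ask whether cytosolic enzymes drain the nucleotides. They would have to make ATP or GTP limiting within 30 minutes. With both supplied and succinate supporting ATP regeneration, a large effect is unlikely.

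Finally, the top dose adds 75 μg of protein to 100 μg of mitochondria, perhaps including some blood-derived protease inhibitors, so could it shield leaked luciferase from trypsin? We would need both substantial leakage and barely sufficient trypsin. With intact mitochondria and the usual protease excess, that should be minor, and it would tend to show as a dose-dependent rise in the apyrase background.

So we expect about the same signal at 0, 0.3 and 3 mg/mL, with all three clearly above the cold and apyrase controls. The mitochondria carry their own fusion machinery and we supply its energy, so the reaction without cytosol already fuses, and this much nonspecific protein should leave the titration essentially flat.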